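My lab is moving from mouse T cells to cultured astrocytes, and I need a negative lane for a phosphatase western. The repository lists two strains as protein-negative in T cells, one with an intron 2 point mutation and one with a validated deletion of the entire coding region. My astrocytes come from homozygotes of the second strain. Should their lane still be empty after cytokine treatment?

Check which allele your cells carry, because that decides the answer. Yours lacks the whole coding region, so expect no specific band, with or without cytokine.

The intronic strain would need more care. A weakened splice site can yield protein in one cell type despite a reported blank in another, as Atchoum does for GCN2 in fibroblasts. You would assume some protein remained until you had tested it beside a deletion.

Your cells have no coding exons left to splice. Run them beside equally loaded wild-type astrocytes as planned.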